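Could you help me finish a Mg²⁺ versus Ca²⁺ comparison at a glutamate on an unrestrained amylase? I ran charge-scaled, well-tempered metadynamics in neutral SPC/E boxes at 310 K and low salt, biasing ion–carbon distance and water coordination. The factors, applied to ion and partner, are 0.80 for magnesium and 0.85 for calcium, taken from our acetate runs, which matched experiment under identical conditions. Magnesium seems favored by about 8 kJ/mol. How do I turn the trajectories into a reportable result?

You can analyze the runs you have. A magnesium preference is suspect when both systems share a factor of 0.8, because that can weaken calcium binding to a carboxylate by around 3 kJ/mol. Your ions already have their own factors and reproduce acetate binding in this setup, so you have no reason to refit them or subtract a correction.

1. Confirm that each ion binds and leaves repeatedly and that the free energy difference is stable late in the run. Magnesium deserves the closer look because it sheds water slowly.

2. Reweight the trajectories to remove the metadynamics bias. Sum the weights to obtain the bound population Pb and unbound population Pu, using the same boundary as in your acetate work. An ion–carbon distance below 0.4 nm selects direct contacts.

3. Find the volume Vu accessible to the unbound ion, allowing for the protein and any walls. Then evaluate ΔG° = −RT ln(Pb/Pu) − RT ln(Vu/1.661 nm³) + RT ln(γion·γsite/γcomplex). At your low ionic strength I, use log₁₀γ ≈ −0.52z²√I for a species of charge z.

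4. Subtract the calcium value from the magnesium value, so that a negative result favors magnesium. Estimate the uncertainty from independent runs or sufficiently long blocks.

5. Move the boundary outward to include solvent-shared pairs, and note how much the answer changes.

6. Tabulate both affinities and their difference next to your existing acetate values, and state the factors and water model.

If the gap stays near 8 kJ/mol and stands clearly above acetate's, report that the site is predicted to prefer magnesium, by roughly twentyfold in binding constant. That is comfortably larger than the 1–2 kJ/mol by which such calculations can disagree. It remains a prediction, since matching acetate does not establish accuracy for a protein, and a binding measurement would be the way to test it.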